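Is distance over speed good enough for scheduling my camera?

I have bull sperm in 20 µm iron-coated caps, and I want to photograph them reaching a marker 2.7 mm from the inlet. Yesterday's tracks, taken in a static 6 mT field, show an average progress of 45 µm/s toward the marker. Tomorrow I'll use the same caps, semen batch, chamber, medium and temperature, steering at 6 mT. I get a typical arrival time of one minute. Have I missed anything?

Best answer: Your minute is right, since 2,700/45 gives 60 seconds.

People get caught out when they track capped sperm without a field and use that number for a steered run. Holding the cap magnetically can make the cell go around 60% faster at the same beat frequency, most likely by changing the shape of its stroke. But you tracked at 6 mT and will steer at 6 mT, so whatever the field contributes is already in your 45 µm/s. Use it unchanged, and start the camera early enough to catch the quicker cells.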